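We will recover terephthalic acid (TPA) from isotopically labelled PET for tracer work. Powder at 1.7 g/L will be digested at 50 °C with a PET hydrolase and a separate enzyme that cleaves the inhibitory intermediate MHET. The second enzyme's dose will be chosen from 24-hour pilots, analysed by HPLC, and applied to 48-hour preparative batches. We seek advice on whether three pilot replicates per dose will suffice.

Reviewer's comment: Before counting replicates, notice that the dose is chosen at one time and used at another. An additive that removes an accumulating inhibitor has little to offer until that inhibitor builds up, while any interference it causes can begin on mixing. Doses can therefore change rank as a reaction proceeds.

Here the additive is the MHET hydrolase, which may obstruct the PET hydrolase's cleft or compete for the plastic, although neither explanation is established. The pilots could register its cost and miss its benefit. The applicants would then omit a useful enzyme and leave expensive label unrecovered, and more replicates would only make them surer of that choice.

Even a low dose of free helper can reduce conversion at 24 hours while improving purity, with an intermediate optimum emerging only near 48 hours. Results differ among laboratories, so please test this pair on matching unlabelled powder. Hold the PET hydrolase constant, use helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and sample at 12, 24, 36 and 48 hours. Calculate conversion from the summed moles of TPA, MHET and the diester BHET, and report TPA yield alongside it. Select the dose at 48 hours, then spend the replicates on confirming it in a separate ratio series.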